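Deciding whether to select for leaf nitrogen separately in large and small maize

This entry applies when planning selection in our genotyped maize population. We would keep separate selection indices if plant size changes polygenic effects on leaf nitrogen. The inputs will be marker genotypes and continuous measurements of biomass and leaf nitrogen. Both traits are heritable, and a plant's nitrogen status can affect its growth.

1. Divide the lines 80:20, so that weights are estimated and tested in different material.
2. In the larger set, scan nitrogen for additive and marker-by-size effects, and size for additive effects. These give S_add, S_int and S_size in the smaller set.
3. **Test the product in nitrogen ~ S_add + size + S_int + S_int×S_size + covariates.** Keep measured size out of that product. When nitrogen appreciably modifies genetic effects on size, S_int×size carries nitrogen within it and signals an interaction in the wrong direction. S_size lacks that nitrogen-dependent component.
4. Repeat the scans and test with the roles reversed, correcting for both tests. Read a single positive direction tentatively, because its counterpart could have been missed.
5. On our genotypes, simulate no interaction and each one-way interaction, matching heritabilities, correlation, skew and residual variance. Run both products both ways, since a modest panel may yield scores too weak to be useful.
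6. Trial separate indices if the results favour size as the modifier and simulations show about 5% false positives with useful power both ways. Otherwise, record the direction as unresolved and keep one index.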